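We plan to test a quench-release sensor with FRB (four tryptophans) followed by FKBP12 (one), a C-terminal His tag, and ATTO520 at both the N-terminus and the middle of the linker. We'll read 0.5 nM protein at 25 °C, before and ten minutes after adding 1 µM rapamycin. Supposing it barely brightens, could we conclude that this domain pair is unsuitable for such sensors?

Too little ligand would be the usual worry, but 1 µM is far above the nanomolar range in which this pair binds.

Consider instead that your molecule has two possible sources of quenching. A switch reports only the dimming that its trigger removes, and dimming that stays can mask a working mechanism.

Binding should ease the quenching by tryptophans, but your two dyes may also quench each other, with or without rapamycin. That is a possible reason why a linker dye weakens this sensor's response. You could end up discarding a usable pair because of its labelling.

Extra quenching helps only if binding releases it, so judge the pair with one N-terminal dye, even though some antibody sensors benefit from two. Keep the tryptophan-rich FRB directly after the dye and its short spacer, replace the linker's amber codon with a sense codon, and repeat with a solvent control. Look for about 1.5-fold brightening, then titrate to confirm that it saturates.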